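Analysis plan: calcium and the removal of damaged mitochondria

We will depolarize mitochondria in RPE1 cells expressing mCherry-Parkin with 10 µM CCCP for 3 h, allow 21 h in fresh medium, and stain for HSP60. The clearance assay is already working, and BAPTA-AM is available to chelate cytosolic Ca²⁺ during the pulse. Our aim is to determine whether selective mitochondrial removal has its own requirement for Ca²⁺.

The chelator dose will be fixed from autophagic flux before clearance is scored. At the customary 10 µM, BAPTA-AM can stall general autophagy, leaving mitochondria in place whether or not mitophagy has a separate need for Ca²⁺.

1. We will test vehicle and 2.5, 5 and 10 µM BAPTA-AM, each with and without CCCP, using the same loading conditions as in the clearance assay.
2. Each condition will have paired wells, one receiving 200 nM bafilomycin A1 for about 2 h before lysis and the other receiving solvent.
3. We will blot for LC3, normalize for loading, and calculate flux as LC3-II with bafilomycin minus LC3-II without it. Pairing is essential because a strong band can reflect either induction or blocked turnover.
4. A dose will qualify only if flux stays close to the matching vehicle value, both with and without CCCP. We will examine the size and uncertainty of the difference, since nonsignificance does not prove that flux is intact. The likely choice is 5 µM, although support for it is limited to one cell line and lacks direct Ca²⁺ measurements.
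5. At qualifying doses, we will score the percentage of cells retaining more than five mitochondria at 24 h. If only flux-suppressing doses inhibit clearance, we will report that chelation cannot establish a mitophagy-specific role, however large the effect.

If a qualifying dose inhibits clearance, live imaging of fragmentation, Parkin recruitment and perinuclear clustering will help locate the affected step. We will also test equimolar EGTA-AM, a slower chelator. Inhibition by BAPTA alone would suggest fast, local Ca²⁺ signals without excluding off-target effects. For genetic support, we will silence the mitochondrial Ca²⁺ uniporter or all three IP3 receptors together, because single-isoform knockdowns can miss the effect.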